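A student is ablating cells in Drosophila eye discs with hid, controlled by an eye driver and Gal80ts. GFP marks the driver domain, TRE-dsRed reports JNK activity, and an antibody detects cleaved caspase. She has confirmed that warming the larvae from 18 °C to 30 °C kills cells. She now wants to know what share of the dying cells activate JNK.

Consider a cell that activates both caspases and JNK at time a. Its reporter becomes visible after a delay d. At a later interval L after caspase activation, the signal is lost, probably through apoptosis itself. Fixation at time T therefore shows it as positive only if

a + d < T < a + L.

Fixing immediately after a brief pulse violates the first inequality. A long pulse plus recovery violates the second for many dying cells, while survivors stay bright. Either way, counting red cells underestimates the dying responders.

It follows that the pulse should be short, keeping onset times close together, and recovery should cover the delay. Start with 6 h at 30 °C and 6 h at 18 °C, even though fewer cells die.

That starting point comes from qualitative wing disc imaging, so sample 0, 6, 12 and 24 h of recovery beside shifted controls lacking hid. Wait longer if caspase appears without dsRed, and shorten the pulse if only survivors glow amid extensive death. Score GFP separately, and report the share together with its schedule.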